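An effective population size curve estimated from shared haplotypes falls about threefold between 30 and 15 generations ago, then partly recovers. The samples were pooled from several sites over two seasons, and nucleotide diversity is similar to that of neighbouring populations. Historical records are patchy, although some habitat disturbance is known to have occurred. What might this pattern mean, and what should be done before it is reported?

This could be a real bottleneck, but my first suspicion is population structure from pooling sites. Recent ancestors tend to be local while older ones are spread across the wider population, which can mimic a decline. Increased migration can then resemble recovery. Similar nucleotide diversity settles little, because a brief threefold fall would barely change it.

A real contraction or fragmentation after habitat disturbance comes next, followed by distortion from relatives, selection or segment calling.

I'd check in this order:

- Examine structure using PCA and sharing within and between sites. Rerun by genetic cluster and season, or omit each site in turn if numbers are small. This is the quickest discriminator: a dip that vanishes within clusters, but survives in equally small pooled subsets, points to pooling.
- Remove duplicates, including recaptures between seasons, and thin close relatives, whose long segments distort the recent end. With IBDNe in highly recombining organisms such as malaria parasites, they may also contribute to a dip around 20 generations ago. This may not hold in your system, so compare several pruning thresholds, remembering that overpruning can inflate recent estimates.
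- Plot sharing along the genome, then mask peaks and drop each chromosome in turn. Demography should leave a signal throughout the genome.
- Vary the minimum segment length, say 2, 3 and 4 cM, and merge segments across short gaps. Phasing and genotyping errors split long segments, which can create both a dip and a rebound. Higher cutoffs retain relatives' long segments and weaken older estimates.
- Simulate constant size, subdivision and a bottleneck with your sampling design, and run each through the whole pipeline. These estimators can oscillate even when size is constant.
- Analyse a neighbouring population identically, if possible. The same dip there suggests a regional event or shared artefact.

If the dip survives, report it with bootstrap intervals as consistent with reduced effective size, and seek support from runs of homozygosity or GONE, although GONE is also sensitive to structure. If independently supported, date it using a range of generation times, offer disturbance as a possible cause, and treat the recovery as the least certain part. If the checks are inconclusive, say that changes in size and connectivity cannot be distinguished.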